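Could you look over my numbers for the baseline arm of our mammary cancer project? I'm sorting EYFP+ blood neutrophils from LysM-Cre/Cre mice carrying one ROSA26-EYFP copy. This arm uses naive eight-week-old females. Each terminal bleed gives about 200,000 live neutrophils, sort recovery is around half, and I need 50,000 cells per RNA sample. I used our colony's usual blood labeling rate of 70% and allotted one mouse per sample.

Using healthy blood rates is standard, but can overpredict yields from tumors. There, even homozygotes may label only a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells, while lung labeling stays higher. The evidence is limited and mixed, so check that directly before any tumor sorts.

This arm uses blood from naive mice, so your rate applies. Expect 200,000 × 0.7 × 0.5, or 70,000 cells. Proceed with one mouse per sample, reading off the labeled fraction during your first sort.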